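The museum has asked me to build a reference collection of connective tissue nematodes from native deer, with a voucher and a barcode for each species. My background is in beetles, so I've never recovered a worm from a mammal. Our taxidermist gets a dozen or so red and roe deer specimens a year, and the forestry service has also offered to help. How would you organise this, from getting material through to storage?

I'd make the forestry service your main supply, since fresh culls give better worms and taxidermists often receive only heads and capes. Aim initially for 20 to 30 deer per species, and spend a day learning dissection with a veterinary parasitologist.

Draw up a checklist of expected species, then work as follows.

- Arrange access to carcasses at skinning, before trimming. Request the matching hides and lower legs, labelled with host, age, sex, place and date. Have them chilled and delivered within 48 hours, or frozen at some cost to morphology. The taxidermist's material must be unsalted.
- Search the hide's underside and the carcass. In red deer, Onchocerca jakutensis nodules on the rump and thighs come away with the hide, but O. flexuosa nodules tend to stay in the fascia of the back muscles, from shoulder blades to sacrum, so hides alone could leave you a species short. O. skrjabini lies free around the carpal and tarsal joints. Check muscle fascia for Elaphostrongylus too, and expect less from roe.
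- Tease worms out in 0.9% saline under a stereomicroscope, and soak sliced tissue for a few hours to release others. Stubborn nodules can be digested with collagenase at 37 °C. Prioritise males, whose tails carry key characters, and keep both ends of broken females.
- Put a few millimetres of midbody in 96% ethanol at minus 20 °C for DNA. Fix the rest in hot 70% ethanol, heated in a water bath, under the same specimen number.
- Clear vouchers in glycerol on temporary slides, then photograph and measure them. Unlike beetles, they must never dry out.
- Sequence cox1 in both directions, using COIintF and COIintR for filarioids, with 12S as a fallback. Add ITS2 for Elaphostrongylus.
- Store vouchers in 70% ethanol with 5% glycerol, in vials inside ethanol-filled jars, and link their numbers to BOLD or GenBank records.

Try for three to five barcoded specimens per species from different hosts, and have a specialist confirm them, because database names can be wrong. A photo sheet of nodules on both hide and carcass and some prelabelled bags will greatly improve what the foresters send.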